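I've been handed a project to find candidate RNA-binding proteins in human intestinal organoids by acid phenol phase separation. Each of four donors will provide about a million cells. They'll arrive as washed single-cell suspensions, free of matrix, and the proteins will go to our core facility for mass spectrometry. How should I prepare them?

Matrix contamination is the usual organoid headache, but these cells will come without it.

My real constraint is a small, fixed supply entering a purification that breaks noncovalent contacts. In that setting, the fraction secured beforehand caps the yield, however carefully I work afterwards.

Crosslinking sets that cap here. Conventional 254 nm UV probably secures few of the bound proteins, so choosing it by habit could cost me the less abundant candidates.

Mild formaldehyde recovers much more protein from HEK293T cells, while preserving RNase dependence and excluding abundant non-binders. For organoids, that's only a lead. I'll try 0.1% in PBS for 10 minutes, with a 5-minute quench in 125 mM glycine, on spare material. Beside equal fractions of UV, uncrosslinked and no-RNase preparations, it should give more hnRNP C and SRSF1, only after RNase, and no H3 or actin. If it passes, the donor samples get formaldehyde, and I'll keep UV for showing that the leading candidates contact RNA directly.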